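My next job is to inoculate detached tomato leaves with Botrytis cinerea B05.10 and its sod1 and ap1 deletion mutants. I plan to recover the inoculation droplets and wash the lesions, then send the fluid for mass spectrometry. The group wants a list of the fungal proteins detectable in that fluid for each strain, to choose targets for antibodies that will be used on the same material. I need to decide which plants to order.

These strains on these leaves make me pause for a moment. If I were judging how much each gene contributes to disease, cut tomato alone would be a poor choice. It can conceal most of the virulence loss that such mutants, sod1 especially, display on attached bean, Nicotiana benthamiana and Arabidopsis. I would then need all four hosts side by side.

But what I have to deliver is a protein list from tomato washings, and the antibodies will be used on those same washings. Nobody is going to call a gene dispensable from it. Other hosts would supply material we don't need. It even helps that the mutants infect these leaves well, whatever the reason, since I need established lesions to sample.

The effort belongs in consistent collection. I'll match leaf age, spore concentration and harvest time, include mock-inoculated leaves, keep the fluid cold and spin out the cells. The spectra should be searched against both fungal and tomato proteins.

I'll order tomato only and run the detached-leaf collection as planned.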